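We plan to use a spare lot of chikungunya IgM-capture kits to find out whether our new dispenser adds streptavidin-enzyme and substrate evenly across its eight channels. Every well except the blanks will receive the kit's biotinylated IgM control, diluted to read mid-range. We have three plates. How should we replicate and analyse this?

You're judging performance with a material that skips part of the assay, which misleads whenever the conclusion concerns the skipped part. In diagnostic runs, biotinylated IgM stays bright despite failed antigen or detection antibody, so patient negatives need a known positive serum beside them.

Your spare lot could have that very fault without changing your answer. You're asking only about delivery of enzyme and substrate, and this control needs both.

Go ahead with it alone. Run the three plates separately, priming afresh each time. Subtract the blanks, divide each channel's mean by its plate's mean, and look for a channel that is consistently high or low across all three.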